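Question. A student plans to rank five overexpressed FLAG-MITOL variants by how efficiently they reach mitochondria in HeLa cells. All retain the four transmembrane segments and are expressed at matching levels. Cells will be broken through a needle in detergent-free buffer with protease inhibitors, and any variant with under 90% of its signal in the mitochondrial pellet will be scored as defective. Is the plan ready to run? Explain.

Model answer. Unequal expression is the obvious objection, but the levels are matched. The weakness is that location gets recorded only after the protein has spent time among active enzymes. Unless a preparation is stabilised, its starting state dwindles and later states accumulate. Vaccine formulators meet this pattern when protein assemblies that last in buffer lose antibody binding within days in a warm adjuvant, for unknown reasons. A late measurement then says little about what went into the vial.

Here the starting state is membrane-bound MITOL, and the later one is released MITOL. Despite its four anchors, a substantial share of the tagged protein can enter the supernatant during fractionation. The probable agent is p97, an ATPase that extracts membrane proteins and is untouched by protease inhibitors. Pellets would understate targeting, and even wild type could fail the test.

The student should drop the 90% threshold and include a wild-type reference. The lysis buffer should contain the p97 inhibitor NMS-873, starting at 10 µM, with nuclear removal followed promptly by cold spins at 3,000 × g and 100,000 × g. This combination gives usable fractions, but the inhibitor's own contribution is unproven, so vehicle controls are needed. Any apparent targeting defect must then be confirmed by imaging intact cells.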